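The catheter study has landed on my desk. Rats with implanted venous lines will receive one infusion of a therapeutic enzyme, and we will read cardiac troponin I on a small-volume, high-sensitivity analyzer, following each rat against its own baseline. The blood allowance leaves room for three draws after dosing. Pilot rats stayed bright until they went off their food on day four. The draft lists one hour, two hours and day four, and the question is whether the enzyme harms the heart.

The rats look well for three days, and nothing is drawn between the second hour and the end of that stretch. Troponin could climb and return to baseline in that gap, leaving damaged muscle behind. Neither a sensitive analyzer nor a paired design can be relied on to reveal a rise that falls between draws.

I will spend the allowance at 6–8, 24 and 48 hours, protecting the last two if a draw must go. Vehicle rats will have identical lines and draw times. Sampling on day four can wait, because a normal reading then would not clear the enzyme.

Experience is mixed on whether troponin fades after 36 hours or lasts through 48, and I am borrowing these times from other species. I will check them with staggered pilot draws spanning 2 to 72 hours.

At necropsy I want heart pieces in glutaraldehyde for electron microscopy, since ordinary sections may look normal despite injury. If troponin stays flat, my report will specify the hours that finding covers.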